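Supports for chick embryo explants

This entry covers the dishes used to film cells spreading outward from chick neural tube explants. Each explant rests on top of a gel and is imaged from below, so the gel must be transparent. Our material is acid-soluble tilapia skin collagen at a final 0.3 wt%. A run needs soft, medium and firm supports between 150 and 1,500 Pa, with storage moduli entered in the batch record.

1. Keep the collagen unneutralized, because fibrils would cloud the image.
2. Set NHS at one tenth of the EDC molarity. Conventional half-molar or equimolar proportions make stiffness harder to predict.
3. Mix cold to final EDC concentrations of 22, 50 and 100 mM, keeping salt equal. These cover the range, whereas 10 mM sets poorly and larger doses reach a plateau.
4. Set overnight at 25 °C, then wash in PBS six times, 40 minutes each, to remove reagents.
5. Check spare gels by rheometry, since this recipe is unproven across lots.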